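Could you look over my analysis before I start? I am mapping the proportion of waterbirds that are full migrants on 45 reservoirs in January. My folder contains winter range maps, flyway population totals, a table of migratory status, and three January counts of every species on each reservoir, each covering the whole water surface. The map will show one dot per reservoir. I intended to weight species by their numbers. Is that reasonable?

Yes, weight them by the numbers you counted. Weighting causes trouble when local numbers have to be guessed, typically by spreading a population total evenly across a range. Those guesses can add so much error that treating all species equally works better. However, every reservoir on your map has its own counts, so you have nothing to guess.

1. Average each species' three counts at each reservoir, including zeros, and call the result n.
2. Set m to 1 for full migrants and 0 otherwise, keeping nomads and altitudinal migrants as their own categories.
3. Calculate Σnm/Σn for each reservoir and plot it.
4. Repeat the calculation for each visit to see how much flock movements shift the answer.

You can leave the range maps and flyway totals out. A simple fraction of species would throw away real information here, because one stray duck would matter as much as a thousand coots. In the caption, mention that birds hiding in shoreline vegetation are more easily missed than birds on open water.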